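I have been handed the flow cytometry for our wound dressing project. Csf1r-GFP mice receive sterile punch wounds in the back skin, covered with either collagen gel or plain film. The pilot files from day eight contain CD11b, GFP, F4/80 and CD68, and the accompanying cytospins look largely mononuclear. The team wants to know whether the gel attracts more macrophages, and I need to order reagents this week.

What else could I be counting? In infected mouse skin, Ly6G+ cells can carry this reporter, stain for both F4/80 and CD68, and look mononuclear, while probably having no monocyte ancestry. My four readouts could all agree on the wrong name. I cannot lean on day eight either, because those cells can accumulate later than monocytes.

That knowledge comes mainly from one viral model, and I do not know whether it carries over to sterile wounds. Two more antibodies will tell me, so they head the order.

1. I will buy anti-Ly6C and anti-Ly6G clone 1A8. Gr-1 would blur the two antigens.
2. I will gate single CD11b+ cells and dump CD19, CD90 and NK1.1. A neutrophil stuck to a macrophage could otherwise look like one odd cell.
3. My first split will be Ly6C+Ly6G− against Ly6C+Ly6G+. Only afterward will I inspect the pilot markers, with fluorescence-minus-one controls.
4. For each wound, I will subtract the Ly6G+ percentage from 100. That gives the largest possible conventional monocyte/macrophage share, since eosinophils and dendritic cells remain. I need this for both dressings, as the gel might recruit Ly6G+ cells selectively.
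5. I will harvest on days two, five, eight and twelve to see whether the balance shifts.
6. For doubtful populations, I will request CX3CR1-GFP animals as a separate group, because both reporters are green. Missing CX3CR1 would weigh against monocyte origin, whereas missing surface CD115 after digestion would tell me little.

If the team later tries clodronate, I will recount both subsets and ask for anti-Ly6G and isotype groups before crediting macrophages with any healing.

Should Ly6G+ cells be scarce under both dressings, I can drop this worry. Meanwhile, my pilot summary will say "CD11b+ myeloid cells" and give their markers and morphology.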